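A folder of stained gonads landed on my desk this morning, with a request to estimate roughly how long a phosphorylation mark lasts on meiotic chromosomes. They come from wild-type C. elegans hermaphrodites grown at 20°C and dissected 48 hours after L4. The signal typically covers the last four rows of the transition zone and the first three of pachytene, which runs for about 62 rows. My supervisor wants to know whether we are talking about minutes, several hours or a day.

My instinct is to count the stained rows and call each one an hour. Before doing so, I should remember where that goes wrong. Nuclei leave the transition zone at about 1.2 rows per hour, slow to about 0.79 with 20 rows of pachytene left, and manage only about 0.57 in the last 12. A mark spanning those later regions would last roughly 1.5 times as long as its row count suggested, and I would have to divide each segment by its local rate.

This mark is gone by the third of 62 pachytene rows. That leaves nearly 40 rows before mid-pachytene even starts, so the slowdown has no bearing on it. These are also young hermaphrodites at the standard temperature. I can use the familiar conversion.

First, I'll locate the transition zone in each gonad by its crescent-shaped nuclei, and the end of pachytene by the narrowing to two nuclei per row. Those landmarks let me record where the band sits.

Second, I'll apply one intensity threshold to all the images and count from the first positive row to the last, keeping a separate value for each gonad.

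Third, I'll divide by one row per hour. The typical seven rows gives about seven hours. Dividing by 1.2 would give about six, which answers my supervisor's question in the same way.

Finally, I'll report the row counts and their spread next to the estimate, and state that time was inferred from position at an assumed speed. That speed is only approximate. If we ever need a precise lifetime, I can photoconvert a narrow band of Dendra2-tagged histone at this position and measure how far it travels in a known time.

For today, the answer is several hours, roughly seven.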